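A procedure that changes molecules can manufacture the very kind of thing it is meant to detect.

When plant metabolites are extracted without buffer, slight acidity converts arogenate into phenylalanine. The mass spectrometer counts the new phenylalanine along with the original, so plants that store arogenate appear to contain more than they do.

When splicing of the plant bZIP60 message is judged by PCR product size, unspliced template alone gives a faint peak at the spliced position. A double hairpin probably disturbs copying. The peak is reproducible, and template-free controls miss it.

Each false product meets the assay's definition of a true one.

**Exercise**

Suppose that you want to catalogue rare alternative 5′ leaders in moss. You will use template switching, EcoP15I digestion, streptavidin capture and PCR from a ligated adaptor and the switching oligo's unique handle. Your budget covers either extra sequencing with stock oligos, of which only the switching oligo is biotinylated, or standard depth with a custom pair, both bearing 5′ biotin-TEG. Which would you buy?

**Solution**

Here a tag is anything of the right size with biotin and handle, and an enzyme might confer those on the wrong molecule. Reverse transcriptase takes the place of the acid or the PCR enzyme, and the primer's free end is the vulnerable site. A second switch there, an untested explanation, would make byproducts that crowd out rare leaders. Deeper sequencing would buy more byproducts along with more tags. Subtracting background, as one does for the splicing peak, would not recover wasted reads.

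Choose the custom pair. Putting 5′ biotin-TEG on the oligo-dT primer too suppresses byproducts containing its sequence, and the captured poly(A) ends, lacking the handle, should not amplify exponentially. Use about 1.2 µM of each oligo and retain the modification on both second-strand PCR primers. Because the benefit has not been quantified, count primer-containing reads in both orientations in an unfiltered pilot.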